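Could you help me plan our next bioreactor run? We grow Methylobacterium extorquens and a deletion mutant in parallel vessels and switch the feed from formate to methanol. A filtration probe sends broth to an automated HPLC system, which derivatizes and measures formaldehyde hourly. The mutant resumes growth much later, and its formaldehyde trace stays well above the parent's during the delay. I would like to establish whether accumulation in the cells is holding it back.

The usual approach correlates the filtrate trace with the delay, but even precise HPLC cannot distinguish overloaded cells from healthy cells that leak. Both can lag and release abundant formaldehyde.

Make the switch at an OD600 of about 0.2, ensuring enough biomass. Withdraw whole broth from both vessels every two to three hours, plate dilutions, and promptly pellet 5 mL. Remove all liquid, bead-beat in buffer, and measure formaldehyde with Purpald, expressing it per total cell volume. Favor toxicity if the mutant exceeds its parent internally while losing viability. Normal contents and survival point toward leakage.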